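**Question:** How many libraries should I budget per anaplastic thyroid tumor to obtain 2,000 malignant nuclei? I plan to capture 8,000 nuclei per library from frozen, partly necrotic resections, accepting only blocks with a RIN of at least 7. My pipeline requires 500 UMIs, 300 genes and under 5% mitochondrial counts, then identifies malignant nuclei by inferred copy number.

**Best answer:** Degraded RNA is the obvious concern, but your RIN requirement covers that.

Your yield depends on a pass mark applied before anything is identified. When such a mark describes only typical specimens, an entire class of real ones can fail together. In prion testing, demanding that digested protein shift to a smaller size misses contamination dried on steel, possibly because the metal shields it from trimming.

Your overlooked class would be nuclei from tissue dying before surgery. Losing them could make malignant cells seem scarce, and extra libraries would repeat that bias.

In these tumors, mitochondria-rich profiles can hold much of the malignant compartment, and a 5% limit can delete over half a sample. Run one pilot library per tumor with a provisional ceiling near 50%. Subcluster the high-mitochondrial nuclei, check lineage and copy number, and look for cleaved caspase-3 in neighboring sections. Retain supported populations and drop low-complexity clusters lacking a lineage. Then divide 2,000 by the malignant yield per library and round up.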